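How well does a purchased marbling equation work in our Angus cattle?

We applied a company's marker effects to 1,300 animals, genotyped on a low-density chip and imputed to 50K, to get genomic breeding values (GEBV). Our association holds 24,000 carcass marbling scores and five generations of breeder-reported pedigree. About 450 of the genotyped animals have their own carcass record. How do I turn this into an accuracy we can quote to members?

Best answer: Let the GEBV have an estimated residual variance when you fit it with marbling in bivariate REML. Estimate the residual covariance too, since 450 animals have both observations.

A sum of marker effects sounds fully heritable, but imputation mistakes and wrong parents can pull its heritability as low as 0.4. Fixing the residual at zero counts that noise as genetic, which should cost about 30% of the correlation at a heritability of 0.5. Omitting a positive residual covariance pushes the other way. Both expectations come from theory, so run the constrained version as a sensitivity check.

1. Remove records of any training animals, keeping ungenotyped relatives.
2. Fit GEBV = mean + animal + residual. If heritability is clearly below one, audit parentage, sample identity and imputation.
3. Add marbling = fixed effects + animal + residual, using pedigree relationships and unstructured, positive definite covariance matrices. Start the GEBV residual at 5% or more of its variance.
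4. Calculate accuracy = cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for marbling and GEBV.

Give members the accuracy, the GEBV heritability and both standard errors.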